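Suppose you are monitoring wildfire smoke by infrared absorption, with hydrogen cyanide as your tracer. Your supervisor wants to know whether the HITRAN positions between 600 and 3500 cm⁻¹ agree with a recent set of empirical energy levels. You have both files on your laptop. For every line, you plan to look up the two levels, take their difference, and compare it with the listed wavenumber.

Database records are compiled from parent lists, and for a molecule like this the upper J is stored indirectly, as a branch letter beside the lower J. That letter can be wrong on a large fraction of lines while the numbers remain intact. Your lookup then fetches the wrong level, and you report an error of roughly 3J cm⁻¹ in a perfectly good position.

So establish each line's identity first. Use the reference codes to locate the parent list, and pair lines on exact lower state, wavenumber and intensity alone. Start with 0.005 cm⁻¹ and a factor of two, at a common temperature and abundance, and vary both limits. Now compare upper labels. When they disagree, ask which allowed level lies at E″ + ν. Is it J″ − 1, J″ or J″ + 1? Correct branch and parity accordingly, retaining the originals.

Then do your lookup, with no wavenumber window, so that truly poor positions still show. This problem is established for just one isotopologue in one release, so measure its rate in your download.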